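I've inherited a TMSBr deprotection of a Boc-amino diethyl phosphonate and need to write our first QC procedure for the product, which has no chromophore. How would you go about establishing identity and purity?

I'd build the procedure around NMR, using proton, carbon and phosphorus spectra plus electrospray MS for identity, and quantitative NMR for assay. First establish which form you have, because TMSBr usually removes some or all of the Boc, and the amine may be a hydrobromide, a zwitterion or a mixture, depending on workup.

Run the spectra in deuterium oxide at a fixed concentration and pH, since the shifts move with protonation. Look for residual ethyl ester near 1.2 and 3.9 ppm, Boc near 1.4 ppm, silyl residues near zero, and solvents. Ethanol can mimic the ester's methyl signal, but its quartet is near 3.65 ppm. By MS, the monoester is 28 Da heavier and retained Boc adds 100.

Check for the N-ethyl amine too, since ethyl bromide released in the reaction can alkylate the freed nitrogen. It has the same mass as the monoester and may share the product's phosphorus signal, so look for its methylene near 3.2 ppm, after removing any triethylammonium salts, which mimic it. If it is present, try a small deprotection with 3-mercaptopropyl silica and triethylamine together to trap the ethyl bromide.

For assay, accurately weigh 10 to 20 mg each of sample and a certified standard such as maleic acid, in duplicate. Use a relaxation delay of at least five times the longest T1 and aim for a signal-to-noise ratio above 250. If proton signals overlap, use inverse-gated phosphorus NMR against certified potassium dihydrogen phosphate, after checking that the sample contains no phosphate.

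Add an independent impurity check by HILIC with charged aerosol or light scattering detection, ideally on inert hardware because phosphonic acids tail on steel. With only UV available, derivatise with Fmoc chloride in borate buffer and run a reagent blank, remembering that this misses Boc-protected and tertiary amine impurities. Measure bromide by ion chromatography or silver titration and water by Karl Fischer. Together with assay and solvents, these should total close to 100%.

For research use, reasonable starting limits are at least 95% by phosphorus NMR and chromatography, with no single impurity above 2% and weight content reported separately. Check repeatability with six preparations and confirm specificity using a deliberately incomplete reaction sample. Specify the drying and weighing conditions too, as these solids are often hygroscopic.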